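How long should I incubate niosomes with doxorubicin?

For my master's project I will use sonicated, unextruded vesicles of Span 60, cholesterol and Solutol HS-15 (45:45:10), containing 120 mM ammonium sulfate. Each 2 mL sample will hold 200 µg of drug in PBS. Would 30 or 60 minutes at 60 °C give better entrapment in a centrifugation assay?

Use 60 minutes, but skip the bath and first gel-filter the vesicles into 0.1 M Tris at pH 9.0. Your conditions suit phospholipid liposomes and would capture only around 40 µg here. Heat lowers entrapment in these niosomes, probably by letting the gradient escape. On the bench, Tris gives about twice the PBS reading, although much of that appears without a gradient and might be drug that sticks to membranes or precipitates. Load at room temperature in Tris, and expect over 100 µg in the pellet, without assuming it is all inside.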